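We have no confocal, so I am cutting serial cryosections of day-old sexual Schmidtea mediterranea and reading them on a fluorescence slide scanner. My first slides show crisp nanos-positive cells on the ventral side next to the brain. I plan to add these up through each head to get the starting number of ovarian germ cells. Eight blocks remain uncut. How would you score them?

Hybridize the remaining sections for both nanos and piwi-1, with DAPI, and count each nucleus once, only if both signals surround it. Roughly 60% of the nanos-positive cells in that area lack piwi-1 and are likely somatic. Sectioning does not remove them, so your planned sum would more than double the answer. That proportion is provisional, so record the nanos-only cells separately to check it. Trust a negative only where neoblasts and dorsolateral nanos-positive cells show clear piwi-1. Avoid relying on klf4l, which detects just over half of female germ cells.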